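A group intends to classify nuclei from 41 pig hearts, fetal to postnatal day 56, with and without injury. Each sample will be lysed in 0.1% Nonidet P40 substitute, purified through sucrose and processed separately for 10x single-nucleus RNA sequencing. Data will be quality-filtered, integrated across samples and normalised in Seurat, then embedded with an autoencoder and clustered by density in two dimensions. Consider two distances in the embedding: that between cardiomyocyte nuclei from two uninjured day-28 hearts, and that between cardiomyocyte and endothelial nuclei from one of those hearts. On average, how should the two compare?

A specialist would notice that each heart is prepared and sequenced separately. The two sets of cardiomyocytes therefore differ in both animal and batch, whereas the cardiomyocyte and endothelial nuclei from one heart share their lysis, purification, ambient RNA and library preparation. If those technical effects dominated, nuclei would group by sample and the comparison between hearts could give the larger distance.

For that to happen, preparation would have to alter the profiles more than cell identity does. Cardiomyocytes strongly express genes such as TTN, RYR2 and MYH7, while endothelial cells express PECAM1, CDH5 and VWF. The two lineages differ across hundreds to thousands of genes, many by tenfold or more. Samples prepared with one protocol usually differ much more modestly, in sequencing depth, capture efficiency and background RNA. Ambient cardiomyocyte transcripts can add some muscle signal to endothelial nuclei, but do not normally erase their identity in libraries that pass quality filtering.

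The design further favours similarity between the cardiomyocytes. Both hearts are uninjured and the same age, so the developmental and injury differences elsewhere in the dataset do not enter this comparison. Normalisation reduces depth effects, and integration aligns shared cell types across samples. Any remaining batch effect might shift nuclei within the cardiomyocyte region, but is very unlikely to rival the separation between lineages. A two-dimensional embedding does not preserve distances well enough to predict a numerical ratio, though a contrast this large should survive.

On average, cardiomyocyte nuclei from the two day-28 hearts should lie much closer together than cardiomyocyte and endothelial nuclei from the same heart. The cardiomyocytes should largely intermingle, with the endothelial nuclei forming a separate cluster.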